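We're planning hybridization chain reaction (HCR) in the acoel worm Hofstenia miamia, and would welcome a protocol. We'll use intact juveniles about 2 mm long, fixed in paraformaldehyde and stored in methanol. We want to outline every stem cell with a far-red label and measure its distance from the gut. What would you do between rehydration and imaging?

I'd start from the fact that your reagents must soak through a solid body. Material near the outside gets served first, and can give a convincing result while the core contributes little. Proteomics has a possible counterpart: gentle digestion of protein clumps gives well-cut peptides but fewer identified proteins, perhaps because the enzyme never gets inside.

In your animals, cells nearest the gut could be the faintest. Losing them would make the average distance too long. That is only a suspicion for Hofstenia, as my advice comes from the planarian Schmidtea mediterranea.

There, DEEP-Clear S1 solution markedly improves deep labeling and the brightness of each cell, even after bleaching, probably by making fixed tissue looser. Proteinase K largely just improves penetration, and is redundant with S1. So bleach, give S1 for 30 minutes at 37°C, and compare with digested and untreated juveniles. Wash probes out at about 23°C, which in planarians roughly triples signal over 37°C, and include a biological negative. Use 80% glycerol for mounting, as Scale S4 kills HCR fluorescence. Choose the treatment that keeps cells bright in single planes beside the gut.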